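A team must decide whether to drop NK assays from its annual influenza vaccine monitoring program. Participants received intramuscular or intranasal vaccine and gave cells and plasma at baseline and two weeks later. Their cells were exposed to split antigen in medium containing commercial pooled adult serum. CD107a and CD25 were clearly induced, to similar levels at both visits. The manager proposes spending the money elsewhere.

Question 1: Do these data justify ending the assays?

Answer: They do not. Existing IgG in the commercial serum supports both markers, so similar values are expected even when vaccination has an effect. CD25 reflects IgG and type I interferon, and is not detectably IL-2-dependent, so it can miss improved T cell help.

Question 2: How should the team test whether participants' new antibodies matter?

Answer: It should culture the same baseline cells with antigen for six hours in pre- or post-vaccination plasma, then compare control-subtracted CD107a for each vaccine separately. A rise can follow intramuscular vaccination but is not expected after intranasal vaccination. Laboratories have conflicting results, including falls, so the team should verify the direction and repeat at 18 hours.

Question 3: What would show that the cellular response changed?

Answer: The evidence would be a rise in antigen-induced IFN-γ between visits, measured in intact and protein G-depleted portions of one serum lot. Persistence after depletion indicates a largely antibody-independent effect. Results must be divided by cytomegalovirus status before funding is decided, because seropositive participants can dilute the boost.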